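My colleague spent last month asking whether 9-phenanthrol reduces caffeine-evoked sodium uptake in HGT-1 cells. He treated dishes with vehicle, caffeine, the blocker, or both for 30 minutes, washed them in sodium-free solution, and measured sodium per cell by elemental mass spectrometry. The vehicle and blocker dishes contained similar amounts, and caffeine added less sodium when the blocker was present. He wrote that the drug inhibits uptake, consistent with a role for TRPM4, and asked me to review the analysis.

A sodium reading taken with a blocker present contains the blocker's own contribution as well as whatever remains of the agonist response. That contribution can be large when HGT-1 cells are read with the dye SBFI. There, 9-phenanthrol overlaps the dye's spectrum, nicotine pulls the resting level down, and 500 μM TPPO pushes it up about as far as caffeine does. Under those conditions, a drug comparison can mislead, and knockdown should be the primary test.

My colleague measured the element directly. There is no dye for 9-phenanthrol to interfere with, and his blocker dishes show that it left resting sodium alone at his dose. His ordinary comparison is therefore sound, and I would finish it as follows.

1. Subtract the procedural blank from each sample and divide by cell number, so that background sodium and uneven seeding do not count as uptake.
2. Average the replicate dishes within each independent experiment, giving one sodium value, Na, for each treatment.
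3. Calculate uptake without the drug as Na(caffeine) − Na(vehicle).
4. Calculate uptake with the drug as Na(both) − Na(blocker).
5. Obtain fractional inhibition as 1 − uptake(with drug)/uptake(without drug).
6. Report the mean and confidence interval across independent experiments. Show all four treatments in the figure so that readers can see the matching baselines.

His wording also fits the evidence. He asked whether this compound reduces uptake, and a reproducible decrease answers that question. Calling the result consistent with a role for TRPM4 is the usual reading of an inhibitor experiment, and it does not claim that the drug has only one target. He makes no claim about proton secretion, which would need a separate measurement.

I told him to go ahead with the figure and keep his conclusion as written.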